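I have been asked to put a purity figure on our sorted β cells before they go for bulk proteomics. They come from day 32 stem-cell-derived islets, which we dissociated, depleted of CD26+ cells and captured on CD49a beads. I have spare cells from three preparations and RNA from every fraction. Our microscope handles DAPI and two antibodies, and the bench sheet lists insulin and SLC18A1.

The second antibody is my main decision. SLC18A1 finds enterochromaffin cells, but δ cells can follow β cells through this sort, perhaps making up a sixth of the product. The listed panel would leave them unnamed, and I might credit their proteins to β cells. I will use insulin with somatostatin instead.

I need sparse plating so that touching cells do not look double-positive. For each preparation, I will score about 500 DAPI+ cells as insulin-only, somatostatin-only, both or neither. Insulin-only cells over the total give my estimated β purity, and somatostatin-only cells over the total give δ carryover. For a fraction p of n cells, my 95% counting margin is 1.96 × √(p(1−p)/n).

Labs differ on whether this carryover happens, so I will also measure INS, GCG and SST by qPCR in all three fractions. An SST peak in the captured cells would support it. If many cells stain for neither hormone, or GCG stays high, I will stain another aliquot for SLC18A1 and glucagon. If δ cells are plentiful, my label will read "β-enriched with δ cells."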